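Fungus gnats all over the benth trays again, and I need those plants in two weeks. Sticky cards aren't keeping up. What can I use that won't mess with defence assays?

Use Steinernema feltiae nematodes, and keep the cards up. Cards only catch adults, whereas nematodes kill the larvae in the compost and are very unlikely to affect leaf assays.

Drench at about 500,000 per square metre as soon as they arrive, and repeat a week later. Apply them to moist compost late in the day, using cool water and stirring as you go because they settle. Treat every tray, including controls. Existing adults will fly for another week or so, so don't take that as failure.

Starting today, empty standing water, clear algae and old compost, and water less, keeping pots just moist while the nematodes work. Raw potato slices left on the compost for two days draw larvae to their undersides and show whether numbers are falling.

If nematodes can't arrive within a few days, use a Bti drench such as Gnatrol at the label rate every five to seven days. It is a bacterial product, so keep it off the leaves. Avoid neem, oils, soaps, peroxide and imidacloprid, which can stress plants or alter defence responses.

Your plants should be usable if they're growing normally, but drop any that are wilted or stunted and run your usual mock and positive controls. For the next batch, add Stratiolaelaps mites at potting and keep compost bags sealed.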